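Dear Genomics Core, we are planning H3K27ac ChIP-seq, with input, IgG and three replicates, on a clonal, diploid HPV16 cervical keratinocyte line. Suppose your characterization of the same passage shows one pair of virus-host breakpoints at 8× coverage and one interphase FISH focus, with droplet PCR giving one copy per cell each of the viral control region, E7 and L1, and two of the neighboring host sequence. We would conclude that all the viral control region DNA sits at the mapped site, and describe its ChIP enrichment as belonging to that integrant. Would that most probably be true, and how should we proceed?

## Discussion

Where else could control region DNA be hiding? I can think of episomes, a tandem array or a second integration site. Reads from any of these would look alike, so the copy count matters most.

Could sequencing have missed a site? At 8× coverage, a junction on one homolog gets only about four reads, so it could. One FISH focus could also conceal an array, and small episomes might escape detection. Neither result would persuade me alone.

Does droplet PCR close those gaps? I think it does. It counts viral DNA whether integrated or free, and three viral targets each give one copy per cell. The line is clonal, so the mapped integrant should account for that copy in essentially every cell. An array or second site carrying the control region would push its count toward two or more. Two copies of the neighboring host sequence also argue against local amplification.

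Could the integrant lack the control region while another molecule supplies it? That would need separate pieces to add up to one copy at all three targets, with no extra junction or focus seen. I find that contrived. What about rare cells with episomes? They would have to fit within the measurement error, perhaps a tenth of a copy per cell. They would need far greater acetylation per copy to dominate, and nothing here suggests that.

Is one copy enough for ChIP? It gives about half the input depth of a diploid locus, and normalizing to input accounts for that.

Your conclusion would most probably be true. Proceed with the planned input, IgG and three replicates, align to a combined human and HPV16 reference, and attribute the control region enrichment to that integrant.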